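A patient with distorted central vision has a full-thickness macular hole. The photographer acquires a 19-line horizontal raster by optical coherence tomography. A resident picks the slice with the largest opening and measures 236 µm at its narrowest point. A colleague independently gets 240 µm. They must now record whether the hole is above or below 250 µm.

Both readings come from horizontal slices, and both sit just under the cutoff.

**1. Why does their agreement fail to establish that the hole is small?**

The minimum linear diameter is the waist of the hole in its widest direction. That direction is oblique or vertical about three quarters of the time, so both readers may have missed it. Standard rasters read roughly an eighth too low on average, however skilled the reader.

**2. What should they record if no further imaging is possible?**

Adding 45 to 50 µm suggests about 285 µm. They should write, "The width is 236 µm on a horizontal raster, and the probable group is 250 to 400 µm." The correction has limited support, can easily miss by 60 µm in one eye, and is best checked against local eyes scanned both ways.

**3. How could they size this hole directly?**

They should center about 24 radial sections on it and select the widest meridian at 1:1 µm scale. They then measure that section's narrowest gap, parallel to the pigment epithelium and clear of any operculum, and add nothing.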